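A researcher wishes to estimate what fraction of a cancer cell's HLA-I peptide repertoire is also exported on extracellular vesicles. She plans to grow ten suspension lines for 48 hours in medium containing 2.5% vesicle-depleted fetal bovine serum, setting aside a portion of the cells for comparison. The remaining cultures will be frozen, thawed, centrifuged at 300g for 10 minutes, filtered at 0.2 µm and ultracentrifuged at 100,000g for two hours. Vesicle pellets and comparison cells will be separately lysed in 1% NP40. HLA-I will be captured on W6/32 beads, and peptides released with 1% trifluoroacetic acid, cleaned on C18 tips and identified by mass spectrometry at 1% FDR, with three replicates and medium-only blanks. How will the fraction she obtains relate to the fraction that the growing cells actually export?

The estimate depends on the pellet containing only material released by living cells. Here, however, the cultures are frozen and thawed before the cells are removed. Freezing without cryoprotectant ruptures many cells, and their plasma membrane and internal membranes reseal into small vesicles carrying peptide-loaded HLA-I.

The later steps will not remove these. A 300g spin clears intact cells and large debris, while fragments below about 0.2 µm pass the filter and pellet at 100,000g alongside genuine extracellular vesicles. W6/32 captures HLA-I from both sources.

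Is the contamination large enough to matter? Cells hold far more HLA-I than is normally recovered in their secreted vesicles, so converting even a few percent of their membrane into small fragments could rival or exceed the true signal. Those fragments carry the very repertoire used for comparison. They will add peptides that were not exported and lift scarce ones above the detection limit. Medium-only blanks contain no cells and will miss this, replicates will reproduce it, and the FDR threshold will not help because the peptides are correctly identified.

Her fraction will therefore probably be substantially inflated relative to what genuine vesicles would give, and will partly measure the overlap between cells and their own debris. To estimate export, she should pellet the cells from fresh, highly viable cultures, clear and filter the supernatant, and only then freeze it.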